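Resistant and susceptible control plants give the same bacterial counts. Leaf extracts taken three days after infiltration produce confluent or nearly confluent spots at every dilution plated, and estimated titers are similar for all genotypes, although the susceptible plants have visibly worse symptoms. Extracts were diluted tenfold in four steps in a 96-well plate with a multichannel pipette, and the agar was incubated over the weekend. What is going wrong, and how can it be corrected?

Most likely the dilutions stop too soon. Confluent spots can't give a titer, so the genotypes only appear equal, and the symptoms suggest the infection worked. Susceptible leaves can reach 10^7 to 10^8 CFU/cm², so dilute to 10^-7 and count spots with roughly 5 to 50 colonies.

The weekend incubation probably also merged colonies. Count after 36 to 48 hours at 28°C, or use room temperature over a weekend, and dry the plates before spotting.

If the spots barely thin along the series, suspect carryover, and mix well and change tips at every step. To check, dilute a suspension at OD600 0.1 the same way, alongside buffer alone. Counts should fall tenfold per step, and growth from the buffer means contamination. Repeat with fresh leaves, since stored extracts give unreliable counts.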